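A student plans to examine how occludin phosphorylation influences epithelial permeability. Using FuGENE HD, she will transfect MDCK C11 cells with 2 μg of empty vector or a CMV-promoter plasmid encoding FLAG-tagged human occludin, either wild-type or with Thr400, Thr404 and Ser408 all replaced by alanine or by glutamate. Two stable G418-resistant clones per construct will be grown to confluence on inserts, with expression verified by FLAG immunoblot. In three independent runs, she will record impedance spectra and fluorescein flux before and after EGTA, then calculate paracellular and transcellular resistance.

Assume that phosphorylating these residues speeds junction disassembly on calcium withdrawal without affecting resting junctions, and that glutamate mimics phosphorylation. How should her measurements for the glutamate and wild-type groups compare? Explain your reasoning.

Paracellular resistance reflects ion movement through the tight junctions, while transcellular resistance reflects movement across the apical and basolateral membranes. Fluorescein passes mainly between cells, so its flux rises as junctions open. EGTA triggers that opening by chelating the extracellular calcium needed for cell adhesion.

Under the stated assumptions, glutamate occludin behaves as though all three sites were permanently phosphorylated. Wild-type occludin should be only partly phosphorylated at any moment. The difference has no effect at rest, but it primes the glutamate junctions to come apart sooner once calcium is removed.

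Could overexpression or clone selection alter other junction proteins, such as claudins, enough to confuse the comparison? Both groups express extra occludin from the same promoter and undergo the same selection, so general effects of those steps are shared, and the FLAG blot lets her compare expression. A chance clonal difference would have to track with the construct in both clones to imitate a mutation effect. A substantial change in claudins would also probably show in resting resistance, which she measures for each monolayer. There is thus little reason to expect this to overturn the prediction.

Before EGTA, the glutamate and wild-type groups should have similar paracellular resistance, transcellular resistance and fluorescein flux. After EGTA, both will become leakier, but **the glutamate group should lose paracellular resistance faster, showing lower paracellular resistance and higher fluorescein flux at matched times during disassembly.** The gap may narrow once both sets of junctions are fully open. Transcellular resistance should change comparatively little and remain similar between the groups.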